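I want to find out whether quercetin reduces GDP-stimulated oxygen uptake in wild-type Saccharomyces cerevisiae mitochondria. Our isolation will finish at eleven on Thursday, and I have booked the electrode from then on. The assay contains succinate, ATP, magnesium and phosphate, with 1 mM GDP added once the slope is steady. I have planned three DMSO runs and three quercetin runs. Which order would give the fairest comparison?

Most people would alternate, starting with DMSO, and compare the means. That helps with gradual aging, but this response can fall in a single step. Expect roughly 2.3 times baseline in the opening run and 1.25 times baseline for hours afterward. With that opening run among your controls, quercetin could appear almost 60% inhibitory while doing nothing. No rearrangement shares one exceptional run between two groups.

Make Thursday's first GDP run an untreated one that you report on its own. After 15–30 minutes, begin repeating DMSO runs, scoring each as the GDP rate minus its own baseline. Once two in a row match within your usual error, start a balanced sequence, such as DMSO, quercetin, quercetin, DMSO. Repeat it as often as the scatter requires, and calculate your means from those runs alone. Add a last DMSO run to check stability, and note all times since isolation.

This behavior is documented for just one strain in one laboratory, and waiting alone has not been shown to suffice, so keep the matching DMSO runs even if you start late.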